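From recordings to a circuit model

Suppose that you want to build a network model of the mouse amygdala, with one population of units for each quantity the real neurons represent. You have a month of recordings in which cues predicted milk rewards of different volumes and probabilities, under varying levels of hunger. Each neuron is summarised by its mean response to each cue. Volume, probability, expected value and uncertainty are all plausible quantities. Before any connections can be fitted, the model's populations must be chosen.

Neurons encoding correlated quantities have similar response profiles. After centring and scaling to unit length, the dot product of two profiles equals their correlation, so probability cells lie near expected-value cells. Changes in hunger can spread both groups until they look like one.

This matters when matching clusters to variables. First verify that the responses cluster more than category-free simulations do. Run spherical k-means over a range of cluster counts, mirroring responses if either sign is possible. For each candidate subset, also group responses by their nearest signed variable. Score agreement between the groupings with adjusted mutual information (AMI).

Merged clusters, together with AMI's penalty on extra variables, favour small subsets. A model built from the overall maximum may therefore lack whole populations. Set their number by regression instead, accepting each further variable while it explains at least another 5% of responses, and use AMI to choose the best subset of that size. The extent of undercounting is poorly established, so run the procedure on simulated neurons with known tuning and realistic daily variation.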